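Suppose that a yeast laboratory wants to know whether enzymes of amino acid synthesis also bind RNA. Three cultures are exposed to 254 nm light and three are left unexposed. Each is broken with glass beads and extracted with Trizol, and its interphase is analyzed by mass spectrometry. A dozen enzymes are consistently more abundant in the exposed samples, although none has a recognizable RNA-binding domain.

These enzymes are so far only UV-enriched candidates. An interphase containing crosslinked complexes also retains more free protein, so the unexposed cultures underestimate background. Replicates repeat this bias, and further extractions do not eliminate it.

The remedy is to make both populations share one tube. Label a suitable auxotrophic strain with light or heavy amino acids (SILAC), irradiate one population, and mix equal amounts before breaking the cells. Precipitate the complexes with lithium chloride in isopropanol, since methanol precipitation also recovers free protein. From the irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Distrust scarce proteins and ratios below 1.

Next, immunoblot equal aliquots of undigested material with and without RNase, alongside a known binder and a negative control. Attached RNA retards a protein, so claim binding only if RNase strengthens the band at its normal mass. An unchanged band leaves the question open. Support for this procedure comes mainly from human cells, so first confirm that established yeast binders pass both tests.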